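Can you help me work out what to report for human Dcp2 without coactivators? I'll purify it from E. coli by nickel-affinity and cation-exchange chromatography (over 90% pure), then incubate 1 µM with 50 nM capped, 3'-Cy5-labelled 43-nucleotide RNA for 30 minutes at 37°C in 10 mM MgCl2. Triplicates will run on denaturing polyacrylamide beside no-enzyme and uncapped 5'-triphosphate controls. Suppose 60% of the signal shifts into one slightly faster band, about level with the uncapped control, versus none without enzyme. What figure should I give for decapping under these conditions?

Let's put the amounts side by side. We have 1 µM enzyme and 50 nM RNA, a twentyfold excess, so this is a single-turnover measurement. Converting 60% makes 30 nM product, far too little for appreciable product inhibition, and magnesium is in vast excess.

Could the faster band be something else? Dcp2 removes m7GDP and leaves 5'-monophosphate RNA, which should run slightly ahead of capped RNA and close to the triphosphate control. That marker isn't chemically identical, but approximate comigration is what we expect. At 90% purity we could have roughly 100 nM of other proteins, so a contaminating nuclease deserves thought. However, attack from the 3' end would remove the label or leave tiny fluorescent fragments, and nonspecific internal cutting would give a ladder or smear. To mimic our result, a contaminant would have to cut most molecules right beside the cap and almost nowhere else. That is much less likely than the abundant decapping enzyme performing its normal reaction. The no-enzyme lane also excludes appreciable spontaneous cleavage or pre-existing uncapped RNA. A catalytic mutant purified in parallel would give formal confirmation.

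We should also be careful about turning an endpoint into a rate. If all the RNA reacts with first-order kinetics, 60% in 30 minutes corresponds to roughly 0.03 per minute. But one point can't distinguish steady progress from an early plateau, and we don't know that 1 µM enzyme is saturating.

So we report about 60% decapping in 30 minutes at 37°C, with 1 µM Dcp2, 50 nM RNA and 10 mM MgCl2, without coactivators. We calculate it as product divided by product plus remaining substrate in each lane, check that total signal is comparable to the control, and give the triplicate mean and standard deviation. A rate constant would need a time course.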